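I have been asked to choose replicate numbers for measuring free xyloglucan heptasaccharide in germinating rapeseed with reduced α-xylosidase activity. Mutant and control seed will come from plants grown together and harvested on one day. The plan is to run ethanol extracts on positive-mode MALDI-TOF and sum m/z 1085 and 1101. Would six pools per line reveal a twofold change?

Seed age is the obvious worry, but the shared harvest takes care of it. What bothers me is that the measured quantity rests on one coordinate. When two substances coincide there, both get credited to the expected one, and replication only makes the error more precise. A lipid-linked oligonucleotide can travel in an albumin-sized plasma peak even without albumin, possibly on other proteins of similar size.

My 1101 could be the sugar with potassium or an oxidized sugar with sodium, only 0.02 Da apart. A doubled sum might therefore contain no rise in unmodified sugar.

Oxidation can be substantial in germinating xylosidase-deficient Arabidopsis seeds. In rapeseed I can only suspect it, but potassium cannot be my default. Before fixing the replicate count, I will run pilot extracts by high-resolution negative-mode LC-MS/MS. An oxidized form should appear at 1077.336, still 15.995 Da above the deprotonated sugar, and lose 136 Da where the ordinary form loses 120. If it appears, I will integrate the forms separately and size the experiment from their separate variances.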